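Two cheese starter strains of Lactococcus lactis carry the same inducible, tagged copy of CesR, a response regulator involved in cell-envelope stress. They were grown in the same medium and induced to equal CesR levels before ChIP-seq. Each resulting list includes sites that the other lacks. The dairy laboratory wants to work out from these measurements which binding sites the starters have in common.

Let T be total CesR and f its phosphorylated fraction. Peaks reflect two pools, fT and (1 − f)T, whose site preferences may differ. Since f can vary about fivefold, matching T can leave sites hidden in either starter. Therefore, vary T by running both at low and fourfold higher inducer doses, and measure f as shifted/total Phos-tag signal. Sites passing in each starter at either dose are shared. Interpret individual enrichments against f, separating promoters from non-promoters and disregarding peak totals. Outside results are mixed, so test this reasoning with kinase-deficient cells.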